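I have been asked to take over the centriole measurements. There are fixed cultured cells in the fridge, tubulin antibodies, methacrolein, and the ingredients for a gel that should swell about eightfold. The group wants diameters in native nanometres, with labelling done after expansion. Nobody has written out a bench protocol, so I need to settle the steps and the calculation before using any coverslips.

The habit would be to anchor for an hour or more and divide everything by the gel factor, but prolonged methacrolein stops centrioles from swelling fully. After several hours, I would have roughly fivefold centrioles inside an eightfold gel. Even stretching to 20 minutes would take about 15% off their diameter. The timer matters most, so I will have the washes ready first.

1. I will anchor with 0.1% (v/v) methacrolein for 7–10 minutes at 37 °C. This stays separate from gelation, since combining them can break up the tubulin signal.
2. I will draw off the reagent at once and do three PBS washes of five minutes each.
3. My gel will contain 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, and 0.15% each of APS and TEMED in PBS. It needs one hour at 37 °C.
4. I will denature at 85 °C for 1.5 hours in 200 mM SDS, 200 mM NaCl, and 50 mM Tris, pH 6.8.
5. I will wash, expand, stain, re-expand, and record the gel factor.
6. I will measure about 20 end-on centrioles at a fixed position along their length. Their mean diameter divided by an independently established native diameter for my marker should reproduce the gel factor. I also want unbroken staining and a preserved diameter ratio between two concentric structures.

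If the factors differ, I will run 3, 7, 10, and 20 minutes side by side, because too little anchoring also gives small rings. Only then will I alter denaturation. I am looking for agreement with the gel, even if another condition gives bigger rings.

The timing rests on limited centriole data. I will recalibrate for a new target, fixative, or acrylate batch, and I cannot assume it holds for tissue or other anchors.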